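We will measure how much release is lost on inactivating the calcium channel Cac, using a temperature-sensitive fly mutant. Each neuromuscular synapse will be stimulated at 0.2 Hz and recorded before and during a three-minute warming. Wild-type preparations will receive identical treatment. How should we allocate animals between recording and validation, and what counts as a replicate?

Heat alters release by itself, but the warmed wild type accounts for that.

Disabling one component can also disable another and inflate the first one's importance, as when a mutation meant to prevent BRAF kinase pairing also weakens drug binding. At fly synapses, chronic Rbp RNAi halves unc-13 mRNA and lowers cac and Rim, so such knockdowns need extra animals for measuring partners.

That depletion takes time, however. Three minutes is too short for altered expression to change protein stocks appreciably, and any lifelong difference is already in each synapse's baseline. No expression cohort is needed.

1. Assign the animals to recording, alternating genotypes.
2. Divide each warmed response by its own baseline.
3. Count each animal once, and set numbers from pilot variation.
4. Compare the ratios between genotypes.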